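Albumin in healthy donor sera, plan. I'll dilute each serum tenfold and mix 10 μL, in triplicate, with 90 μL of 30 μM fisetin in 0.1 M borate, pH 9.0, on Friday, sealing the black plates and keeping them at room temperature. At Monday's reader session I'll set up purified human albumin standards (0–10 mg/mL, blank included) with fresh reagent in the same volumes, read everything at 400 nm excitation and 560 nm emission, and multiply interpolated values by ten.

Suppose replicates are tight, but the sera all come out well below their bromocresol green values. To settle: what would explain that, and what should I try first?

I'll follow the albumin first. Healthy serum holds roughly 40 mg/mL, which becomes 4 mg/mL on dilution and about 6 μM in the well, against 27 μM fisetin. The standards undergo the same in-well dilution, so multiplying by ten is right. The walls can adsorb little of the roughly 40 μg present, the seal limits evaporation, and albumin should largely survive a weekend at pH 9.

Next, albumin has to bind fisetin to be counted. Fatty acids or other serum ligands could leave some unreported, but they would need to block a large share of the binding in every healthy donor. That is possible, though not my first suspect. Bromocresol green also picks up some globulin, but typically adds only a few mg/mL, too little for a large gap.

Then the complex waits. Would drift during the first hour matter? Binding should settle quickly, and modest early drift is minor beside the roughly three days separating sera from standards. Fisetin is a flavonol that ionises and oxidises in aerated alkali. Borate complexation of its catechol and binding to albumin offer some protection, but I wouldn't trust either for a weekend. Bound dye exchanges with the free pool, and sealing leaves ample oxygen. As fisetin becomes products lacking the original 560 nm emission, albumin remains in the well, increasingly unlabelled. Monday's standards have intact dye, so interpolation turns lost fisetin into apparently missing albumin. Replicates age alike and stay tight.

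My likeliest explanation is therefore fisetin degradation in Friday's plates. I'd first rerun retained sera alongside standards, using one fresh reagent and the same short incubation, say 15–30 minutes in the dark. I expect the values to rise towards bromocresol green, and would test spike recovery and dilution linearity only if a gap remains. In future I'd refrigerate the sera over the weekend and add fisetin on Monday.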